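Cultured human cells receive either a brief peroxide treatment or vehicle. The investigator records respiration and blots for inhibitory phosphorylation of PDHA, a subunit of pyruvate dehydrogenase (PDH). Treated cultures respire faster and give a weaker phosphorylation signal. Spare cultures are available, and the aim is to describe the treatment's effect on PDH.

Measure the enzyme's activity directly before interpreting either result.

**1. How is that done, and what should you expect?**

Treat equally dense cultures for equal times, since cells remove peroxide quickly. Prepare mitochondria in the presence of phosphatase inhibitors, assay PDH, and divide the rate by protein content. Screen the buffers for reducing agents, which may wipe out the effect. Expect a lower rate after peroxide.

**2. Why might both existing readouts point the other way?**

The blot reports only one form of regulation. Reversible oxidation of three cysteines in the DLAT subunit inhibits PDH separately and can override dephosphorylation. Respiration reflects several fuels, and greater glutamine use can raise it while PDH slows. Compare it with and without a glutaminase inhibitor.

**3. How can you tell whether this explanation applies here?**

Laboratories disagree, so confirm the deficit and then probe its cause. Persistence with dichloroacetate argues against phosphorylation, while rescue by Trolox supports oxidation, although Trolox can also lower phosphorylation. Most decisively, replacing DLAT with the C488S/C586S/C618S mutant should protect activity. Judge each line against its own untreated baseline, because the mutant starts higher.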